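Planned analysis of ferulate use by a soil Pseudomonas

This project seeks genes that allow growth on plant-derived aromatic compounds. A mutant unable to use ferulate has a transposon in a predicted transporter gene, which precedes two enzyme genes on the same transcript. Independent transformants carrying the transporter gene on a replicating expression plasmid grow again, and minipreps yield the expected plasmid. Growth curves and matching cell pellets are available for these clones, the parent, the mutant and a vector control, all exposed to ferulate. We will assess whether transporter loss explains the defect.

The deciding measurement will be expression of the two enzyme genes in the rescued clones. The insertion may silence both, and recombination between the cloned gene and its chromosomal copy could reactivate them. Uniform rescue cannot exclude this, nor can a vector control that lacks the shared sequence. Support for the mechanism is indirect, and its frequency in this organism is unknown.

We will quantify both transcripts by RT-qPCR in all matching pellets, normalising to validated reference genes and expressing levels relative to the parent.

Each rescued clone will also undergo two PCR tests. Chromosomal primers outside the cloned segment will detect removal of the transposon by a double crossover. A vector primer paired with a chromosomal primer will detect integration. The minipreps cannot settle this because free and integrated copies can coexist.

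Growth with the enzyme genes still silent will mean that the transporter suffices for rescue. Renewed enzyme expression will limit our conclusion to the operon. We will then construct an unmarked in-frame transporter deletion, complement it from a distant site with minimal shared sequence, and repeat the expression and growth measurements.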